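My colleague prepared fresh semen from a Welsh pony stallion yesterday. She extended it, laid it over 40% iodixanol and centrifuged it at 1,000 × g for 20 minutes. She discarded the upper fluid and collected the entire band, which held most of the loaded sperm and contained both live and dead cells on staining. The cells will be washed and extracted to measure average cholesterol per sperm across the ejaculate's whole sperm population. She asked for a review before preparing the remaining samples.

The preparation is appropriate, and she can use it for the rest.

A band on 40% iodixanol is a problem when someone takes it for a selection of healthy sperm. Dead and DNA-fragmented cells float there along with intact ones, so anyone wanting only the intact cells needs a boundary at about 30%. Her measurement, however, is an average over the whole sperm population. The dead cells belong in it, and removing them would change what she is measuring. A cushion that stops nearly every sperm is just what she needs.

She should continue as follows.

1. Mix the gel-free semen gently, dilute it 1:1 with warm extender, and count it. Record the volume loaded.
2. Prepare the cushion from two volumes of 60% iodixanol and one volume of isotonic buffer.
3. Pipette 2 ml into a 15 ml tube and lay the extended semen on top.
4. Run the same spin, 1,000 × g for 20 minutes, at room temperature.
5. Aspirate the upper fluid and take the full thickness of the band, since taking only part could favor some cells over others.
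6. Multiply the collected volume by its sperm concentration and divide by the number loaded to obtain recovery. If this is low, look for sperm in the upper fluid and at the bottom of the tube, and recover them.
7. Dilute generously with buffer and wash the cells, because seminal plasma and some extenders contain cholesterol of their own.
8. Count again just before extraction, and divide the measured cholesterol by the number of sperm extracted.

Only a few percent of the sperm should pass through the cushion, and her good recovery fits that expectation. She should keep the handling consistent between samples and describe the material in her records as washed, unselected sperm.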